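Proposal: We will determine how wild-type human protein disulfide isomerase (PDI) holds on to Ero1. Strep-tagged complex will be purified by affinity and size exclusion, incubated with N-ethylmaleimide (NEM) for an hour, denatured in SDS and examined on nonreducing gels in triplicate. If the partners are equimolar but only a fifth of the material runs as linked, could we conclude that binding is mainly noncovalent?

Review: This inference requires a sample capable of rearranging to stay unchanged all the way to the detector. Such samples tend to drift from their first state into later ones. Protein droplets offer an example: they become harder to dissolve as they stand, so a late test misrepresents how soluble they once were.

Your first state is the intermolecular disulfide, and your later one is a pair of monomers. PDI's resolving cysteine can convert one into the other. It is probably sheltered from NEM in the folded complex and reacts during denaturation, so the hour's incubation offers no assurance. An almost fully covalent complex could give exactly the result you describe, and you would assign it the wrong mode of binding.

You could claim only that at least a fifth is linked. Please add a complex with PDI Cys400 mutated to alanine, handled identically and required to migrate like the wild type. A large rise in linkage would implicate that cysteine, although the mutant might also capture a transient bond. Mutate Ero1's suspected linking cysteine too: if the protein stays stable but co-purification disappears, association probably needs the disulfide. Report the wild-type minimum beside the stoichiometry and mutant results.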